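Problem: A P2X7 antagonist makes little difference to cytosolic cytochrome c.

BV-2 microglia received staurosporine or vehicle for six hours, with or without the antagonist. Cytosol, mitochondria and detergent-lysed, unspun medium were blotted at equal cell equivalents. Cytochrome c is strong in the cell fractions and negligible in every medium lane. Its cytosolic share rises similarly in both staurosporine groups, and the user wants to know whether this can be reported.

Possible cause: Cytosolic measurements can hide a difference when cells export released cytochrome c in microvesicles. Limited evidence suggests that microglia do this during long amyloid β treatments, with loading dependent on P2X7. The group that releases more may then retain no more in its cytosol.

Diagnosis: The medium lanes exclude that explanation here. Unspun medium still contains any shed vesicles, and it was loaded at the same cell equivalents as the other samples. Export large enough to distort the comparison would have produced a visible band in at least one group.

Action: Keep the usual analysis. Using bands within the linear range, calculate C/(C + M), where C is the cytosolic signal and M is the mitochondrial signal. Subtract the matching control without staurosporine from each treated value. Compare these increases with and without the antagonist, and give a confidence interval across independent experiments. No vesicle isolation is needed. If the interval is narrow and near zero, report that the antagonist had little effect on release under these conditions.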